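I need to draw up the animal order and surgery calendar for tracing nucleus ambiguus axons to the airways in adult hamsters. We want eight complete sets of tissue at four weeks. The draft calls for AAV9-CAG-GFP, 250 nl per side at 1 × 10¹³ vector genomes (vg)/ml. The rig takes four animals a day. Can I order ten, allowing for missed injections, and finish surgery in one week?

That calendar commits every animal before any has lived through the whole treatment, and the treatment sits beside the centers for breathing and swallowing. Spares cover occasional, independent accidents. They don't cover a slow effect of a dose that everyone receives, because by the first warning it is too late to change anything.

Mice given AAV in the ventrolateral medulla can sicken suddenly two to three weeks on. There is no explanation, and no incidence figure from which to calculate spares. I don't know that hamsters do likewise, but if so, all ten would already be injected, and I might get no four-week tissue.

So I'll schedule two stages and revise the dose. The draft gives 2.5 × 10⁹ vg per side. In mice, about a tenth of that reportedly avoids the toxicity and still labels axons in cardiac ganglia, using stock diluted to 1–2 × 10¹² vg/ml and 50 nl at each of three sites. I'll dilute ours tenfold and try that pattern in three hamsters, with humane endpoints settled first and weight, breathing and activity logged daily, weekends included. The main order waits until they reach four weeks in good health and immunostaining shows airway axons.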